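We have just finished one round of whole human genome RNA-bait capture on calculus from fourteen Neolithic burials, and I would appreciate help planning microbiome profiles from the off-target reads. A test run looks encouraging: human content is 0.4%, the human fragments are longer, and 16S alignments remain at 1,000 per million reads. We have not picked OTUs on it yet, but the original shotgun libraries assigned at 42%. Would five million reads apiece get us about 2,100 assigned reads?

People usually carry the shotgun assignment rate forward once they see a stable 16S proportion, but aligning to a 16S database and qualifying for an OTU are separate hurdles. After capture, only about half as many aligned reads may clear the second. Neither your low human content nor your longer fragments rules this out, and the mechanism remains unexplained.

Begin with a corrected estimate, N × p × r, in which N counts the 16S reads after capture, p is your shotgun assignment rate, and r is the captured assignment rate relative to p. Use 0.5 for r in calculus. Five million reads then predicts 5,000 × 0.42 × 0.5, or 1,050 assignments. Pencil in ten million per library.

Next, pick OTUs on that test run, as this is the most useful thing you can do today. The value 0.5 has only a small evidence base, and you already own the paired data needed to replace it. Put several shotgun and captured pairs through the same trimming, duplicate removal, alignment and OTU picking. Write down the fraction aligning to 16S and, separately, the fraction of those assigned. Divide the captured assignment rate by the shotgun rate and redo the estimate.

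Before ordering, find out how duplicated the captured libraries are. Increases of several dozen times are possible, and a library that is running out of unique molecules will not repay deeper sequencing. Should assignment be down, look through the rejects for human matches, low-complexity sequence and chimeras.

Once the full data arrive, set rarefaction from the assigned totals and view each pair at the same depth. You can expect the surviving reads to give a similar picture of the phyla. Verify lower taxonomic ranks, diversity measures and functional results individually before mixing the two kinds of data.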